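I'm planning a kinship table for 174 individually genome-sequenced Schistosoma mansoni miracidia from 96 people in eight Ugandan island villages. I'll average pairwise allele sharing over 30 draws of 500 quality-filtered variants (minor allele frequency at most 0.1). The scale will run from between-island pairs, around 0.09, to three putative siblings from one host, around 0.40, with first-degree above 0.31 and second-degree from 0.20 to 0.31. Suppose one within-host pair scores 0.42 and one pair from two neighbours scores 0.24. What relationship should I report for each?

Sharing above background should roughly halve with each degree of relationship. Anchors of 0.09 and 0.40 therefore put second-degree pairs near 0.245 and third-degree pairs near 0.17, which fits your cut-offs.

Three putative siblings make a thin upper anchor, so consider how wrong it would have to be. Moving it anywhere from 0.35 to 0.45 puts the second-degree expectation at roughly 0.22 to 0.27 and changes neither call. If the trio were really half-siblings, full siblings would have to score about 0.7, implausibly high for outbred siblings, who share roughly half their rare alleles. Calibration error matters for pairs near a boundary, whereas yours sit close to their class centres.

Report the 0.42 pair as first-degree relatives, most likely full siblings from one worm pair, since miracidia shed by one person at one sampling cannot realistically be parent and offspring. Report the 0.24 pair as second-degree relatives, without specifying the pedigree, because half-sibling, avuncular and double-first-cousin relationships all give about that score.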